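An error that I lock into a model will come out through whichever parameter I leave open. That is what I take from my reading on cell lineage recordings.

Growth can be estimated from a tree of related cells. Holding a quick clustering tree fixed while refitting its branch lengths can greatly exaggerate the rate, possibly because wrongly placed cells push divisions early. Estimating shape and timing together lets those cells move. Generally, then, skipping an unknown doesn't remove its influence.

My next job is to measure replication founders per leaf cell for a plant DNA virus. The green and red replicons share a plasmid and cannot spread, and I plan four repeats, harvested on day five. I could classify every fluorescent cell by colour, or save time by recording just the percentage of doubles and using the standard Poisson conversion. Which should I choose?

The quicker route gets away with one observation by treating a second unknown as settled. If that unknown is set wrongly, the remaining estimate bends to fit. An even colour split would be my clustering tree, and founder number my growth rate, though mine would be too low. Unequal colours meet in fewer cells, and I would blame a severe bottleneck.

Linkage only guarantees matched delivery. In this system, the weaker colour can account for between an eighth and a third of founders, and ignoring that can cost up to half the estimate. No percentage of doubles can reveal both share and number, so I'll classify everything. With G green-only, R red-only and B double cells, I'll take λ = ln(1 + B/R) + ln(1 + B/G). The first term divided by λ gives the green share, which I'll estimate afresh for each repeat.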